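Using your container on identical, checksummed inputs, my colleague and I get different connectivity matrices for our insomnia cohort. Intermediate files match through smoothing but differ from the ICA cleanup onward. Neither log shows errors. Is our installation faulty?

Your installation is probably fine. ICA starts from a random guess, and MELODIC normally seeds this from the clock, so identical inputs can yield different components and different cleaned data, even inside one container.

To check, run the ICA step twice on one machine using the same smoothed file. If the results differ, fix the seed (--seed in MELODIC), which may mean editing the wrapper's call, and reprocess the cohort.

If each machine repeats itself but you still disagree, confirm that your seeds, settings and container digests match, then set OMP_NUM_THREADS and OPENBLAS_NUM_THREADS to 1. Threading and different CPUs introduce rounding differences that ICA can amplify.

Should differences persist, run ICA once and share the whole output folder with its noise labels.

Either fix preserves one arbitrary run, and with ICA-AROMA the variation need not average out across participants. If you use it, repeat everything from the ICA onward with about ten seeds, and report your group result's mean and range.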